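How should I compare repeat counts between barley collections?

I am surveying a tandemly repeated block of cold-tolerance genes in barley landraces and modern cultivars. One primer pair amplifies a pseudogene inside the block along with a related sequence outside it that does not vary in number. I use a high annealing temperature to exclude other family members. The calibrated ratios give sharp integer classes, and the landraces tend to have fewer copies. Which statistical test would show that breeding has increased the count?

Best answer: Before choosing a test, check that the landraces have fewer copies rather than fewer copies that amplify. Pseudogenes collect variants, and stringent annealing makes primer mismatches more damaging. A failed copy moves a plant cleanly into a lower class. In an inbred line the variant will usually be homozygous, removing one copy per haploid genome.

Type both collections with about three ratio assays, preferably in the functional genes, using non-overlapping primer sites and different reference loci. Include plants from the centers of your classes. Tabulate the original count minus each new count, separately for each collection. If a subset repeatedly reads low only at the pseudogene, investigate before averaging. Amplify from outside the original primer sites, clone and sequence the products, and see whether variant clones fail in your assay while normal ones amplify.

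I cannot predict how common this is in your barley, so let that comparison tell you. If the markers agree, proceed with your statistics. Until then, describe the values as "copies detected by the pseudogene assay," without adjusting them upward.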